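A hasty reader, dear student, sees a PCR band of the predicted size and declares that a plant's gene has been replaced. Yet the donor DNA can sometimes rebuild that junction by itself and land elsewhere in the genome. Counting bands then overcounts replacements, and it takes the offspring to show which are real. Whenever two things give one reading, we tend to credit it all to the one we wanted. Now to your plan.

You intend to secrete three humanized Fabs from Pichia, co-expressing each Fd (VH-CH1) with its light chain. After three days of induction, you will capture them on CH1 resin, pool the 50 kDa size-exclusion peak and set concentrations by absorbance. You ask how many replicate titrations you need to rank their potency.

Your peak, like that band, could have two origins, since a pair of Fd chains has both CH1 and the right weight. Any such protein that failed to bind antigen would still absorb light, making a good Fab look weak in every replicate. You have no offspring to consult, but your alternatives do differ in exact mass.

Certain humanized heavy chains evade retention by the chaperone BiP and leave CHO cells as stable, disulfide-linked homodimers despite co-expressed light chain. CH1 capture, light scattering, gels and melting temperature all mistake Fd dimers for Fab. Whether Pichia releases them needs checking.

Before settling on replicates, run each preparation by non-reduced intact LC-MS against the calculated Fd–light, Fd–Fd and light–light masses. If Fd dimer is present, light-chain affinity capture should remove it. Confirm that by mass, remeasure the concentration, and only then titrate.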